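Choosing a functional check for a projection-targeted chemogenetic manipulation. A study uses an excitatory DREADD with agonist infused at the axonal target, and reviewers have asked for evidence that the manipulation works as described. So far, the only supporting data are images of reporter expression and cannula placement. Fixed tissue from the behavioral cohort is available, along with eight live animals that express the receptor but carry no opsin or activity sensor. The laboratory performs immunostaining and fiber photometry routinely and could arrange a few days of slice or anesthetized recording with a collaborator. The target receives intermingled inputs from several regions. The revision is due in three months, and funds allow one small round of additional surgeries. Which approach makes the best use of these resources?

I would use the collaborator's slice rig, spending the surgeries on co-expressing an opsin with the DREADD, since this isolates your projection from the intermingled inputs. It also shows the direction of the effect, because hM3Dq on terminals can suppress transmission. This may not hold at every synapse, so check yours.

1. Inject now, including opsin-only controls, and allow six weeks for expression.
2. Record light-evoked currents and paired-pulse ratios in the target before and during agonist, aiming for four or five animals per group. Use slices lacking the source cell bodies, and submaximal light so that either direction is detectable. Call it activation only if transmission increases.
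3. Meanwhile, infuse agonist or vehicle in the eight live animals, cannulating if necessary, and stain target and source for Fos at 90 minutes. This tests the behavioral dose in vivo, but does not measure release. The archived tissue helps only if collected at a similar interval after dosing.

If recording falls through, use photometry with a transmitter sensor beside the infusion site, including DREADD-negative controls.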